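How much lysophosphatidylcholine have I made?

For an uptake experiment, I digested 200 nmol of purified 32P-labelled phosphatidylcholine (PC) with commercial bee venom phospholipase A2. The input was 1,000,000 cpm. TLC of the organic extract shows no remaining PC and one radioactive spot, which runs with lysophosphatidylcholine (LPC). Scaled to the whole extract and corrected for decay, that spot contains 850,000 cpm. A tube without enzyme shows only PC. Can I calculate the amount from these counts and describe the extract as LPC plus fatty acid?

A pattern like yours arises when phospholipase A2 removes the sn-2 fatty acid from PC. The phosphorus stays with the lysolipid, so radioactivity moves from the PC position to the LPC position. The released fatty acid is unlabelled and does not appear on the film.

A single spot can mislead when the starting lipid is phosphatidic acid. Its product, lysophosphatidic acid, has an exposed phosphate monoester, which phosphatase activity in commercial bee venom enzyme can apparently remove. The label then enters the water and leaves unlabelled monoacylglycerol in the extract.

You started with PC, however. In both PC and LPC, the phosphate is a diester joining glycerol to choline, so there is no monoester for such a phosphatase to attack. The usual calculation applies, and it goes as follows.

1. Find the starting specific activity. Dividing 1,000,000 cpm by 200 nmol gives 5,000 cpm per nmol. Each molecule keeps its one phosphorus atom, so this is also the specific activity of the LPC.

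2. Divide the product counts by that value. Provided both samples were counted with the same efficiency, 850,000 cpm corresponds to 170 nmol of LPC.

3. Divide 170 nmol by the starting 200 nmol to obtain a recovered yield of 85%. Some shortfall is ordinary, because LPC does not extract completely into chloroform and transfers lose a little material.

4. Allow for whatever you used on the plate, then dry the remainder and dissolve it at the concentration you need. The full 170 nmol would make 1.7 mL of a 100 µM stock.

5. Label the tube as LPC plus fatty acid, with the specific activity and its reference date. Include a matching fatty acid control in the uptake experiment, or remove the fatty acid by preparative TLC if you need LPC alone.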